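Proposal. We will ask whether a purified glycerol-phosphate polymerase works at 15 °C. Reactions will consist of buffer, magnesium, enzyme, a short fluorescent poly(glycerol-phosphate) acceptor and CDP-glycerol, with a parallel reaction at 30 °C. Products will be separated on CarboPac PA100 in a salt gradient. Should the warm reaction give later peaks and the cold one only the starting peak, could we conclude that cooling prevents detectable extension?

Review. The inference treats an unmoved peak as an unchanged molecule. That fails whenever a reaction makes two changes whose effects on the measurement cancel. Polymerases that alternate galactose with glycerol-phosphate are a case in point: the sugar shortens retention, the charged unit lengthens it, and short products hide with the acceptor until they are run on a dense gel.

Such cancellation needs a neutral residue, however, and this mixture has no donor for one. CDP-glycerol supplies only glycerol-phosphate, so each addition brings another charge and the products elute progressively later.

I support the assay as written. Integrate the later peaks at each temperature. If only the warm reaction has them, report no detectable extension at 15 °C within the incubation time.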